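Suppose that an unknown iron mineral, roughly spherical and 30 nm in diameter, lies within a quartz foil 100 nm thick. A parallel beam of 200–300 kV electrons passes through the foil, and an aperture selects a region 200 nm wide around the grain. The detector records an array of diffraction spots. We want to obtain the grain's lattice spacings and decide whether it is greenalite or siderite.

The grain's share of the sampled volume is (4π × 15³/3)/(π × 100² × 100), or about half a percent, so quartz dominates. Narrowing the beam still leaves at least 70 nm of quartz in its path.

Let m and q be reciprocal lattice vectors of mineral and quartz. Single scattering produces spots at m and q, and double scattering adds m ± q. Deleting q from the data leaves m ± q behind. Abolishing the quartz lattice removes both, leaving only m.

The beam can do this because quartz amorphizes faster than either candidate. The margin is unquantified, so verify it on a grain you can lose.

It follows that you should record a baseline, irradiate the whole selected region without fully focusing, and stop once the quartz spots dissolve into a halo near 4 Å. Record again, and calculate d = 1/|m| for the sharp, unshifted survivors.

Siderite predicts 3.59, 2.79, 2.35 and 1.73 Å. Edge-on greenalite predicts 7.2 Å, as related silicates do, so also demand its roughly 23 Å superlattice, whose spots lie 0.43 nm⁻¹ apart.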